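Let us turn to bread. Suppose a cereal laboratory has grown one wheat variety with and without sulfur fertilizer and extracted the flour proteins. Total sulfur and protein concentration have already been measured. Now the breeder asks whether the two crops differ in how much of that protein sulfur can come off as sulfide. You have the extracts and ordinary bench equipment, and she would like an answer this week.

Many of you will reach for a reducing agent, probably ascorbate. Please put it back on the shelf. Alkali does this job by itself, and in sodium hydroxide at 80 °C, ascorbate makes the yield much worse. The release may be a disproportionation, but neither that nor the interference has a proven explanation. You can check the effect yourselves using albumin with and without it.

So take half a milligram of protein in 50 µL, and remember three additions: base, detergent and zinc. The base is 100 µL of 0.4 M trisodium phosphate, because hydroxide is more erratic. The detergent is 50 µL of 0.5 M SDS, which stops heated protein from settling with your product. The zinc is 15 µL of 10% zinc acetate, close to 40 mM in the tube. When does it go in? It goes in before the heat, unless you want to throw away some 80% of your signal.

Now cap, shake and be patient for 45 minutes at 95 °C. Collect the zinc sulfide at 8,000 g for two and a half minutes, and rinse it three times with phosphate-buffered saline.

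To make it visible, add 200 µL water and 50 µL of color reagent, which is 70 mM N,N-dimethyl-p-phenylenediamine and 40 mm ferric chloride, both millimolar, in 4 M HCl. Half an hour later you have methylene blue. Separate it from the background with 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Evaporate the upper phase, dissolve the residue in 25 mM HCl and read at 663 nm.

Your blanks and sulfide standards make that whole journey too. They give you nanomoles, which you divide by milligrams of protein to get micromoles per gram. Albumin ought to land near 270, and a protein lacking cysteine below 5. Also spike albumin into the wheat extract to reveal losses.

What do you tell the breeder? You have compared alkali-labile sulfur. Gluten is rich in disulfides, which respond as well, so you have not counted polysulfides.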